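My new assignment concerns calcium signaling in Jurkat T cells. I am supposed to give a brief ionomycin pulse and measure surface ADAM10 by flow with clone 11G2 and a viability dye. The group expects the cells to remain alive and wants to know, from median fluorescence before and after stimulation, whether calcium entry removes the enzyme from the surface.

Ionomycin can expose phosphatidylserine without apoptosis, and that catches my attention. In CEM cells, staurosporine-induced apoptosis nearly abolishes 11G2 binding while ADAM10-dependent CD43 shedding increases, possibly because this lipid draws the antibody's target domain against the membrane. I do not know whether my stimulus affects the stain, and a pooled median could not separate concealment from removal.

I will add annexin V and compare 11G2 between positive and negative cells, all excluding viability dye. If staining holds, I will carry on with 11G2.

If it is weaker, I will stain matched, unfixed aliquots with 11G2 and a knockout-validated antibody to an extracellular site outside the disintegrin domain. For each antibody, I will subtract each population's background and divide the annexin V-positive value by the annexin V-negative value.

Should only 11G2 decline, I will favor masking and try the second reagent instead. Should both decline, I will sort intact cells by annexin V, surface-biotinylate equal numbers on ice and immunoblot the streptavidin-bound material. I will call it removal only if mature ADAM10 also decreases there.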